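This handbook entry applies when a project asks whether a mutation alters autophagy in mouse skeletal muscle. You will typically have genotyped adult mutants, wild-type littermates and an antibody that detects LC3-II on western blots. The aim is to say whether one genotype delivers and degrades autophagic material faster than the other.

1. Test colchicine against vehicle in fed wild types before anything else. LC3-II usually climbs, making fasting unnecessary, but reports conflict and your colony may differ.
2. Dose at 0.4 mg/kg intraperitoneally, repeat after 24 hours, and dissect the tibialis anterior at 48 hours. Unblocked levels cannot distinguish production from clearance. Never answer a weak response with more drug, because 0.6 mg/kg can cause death.
3. Assign both genotypes to fed drug and vehicle groups. Size these from the pilot, since small groups miss modest effects.
4. Include groups fasted during treatment only if the pilot fails or you are studying induced flux. Fasting stimulates autophagy, so it cannot establish basal differences.
5. Have any fast approved, provide water, and monitor closely while piloting the shortest effective duration. Two days can remove roughly 20% of body weight. Experience comes from males of four to five months, and frailer mice may not cope.
6. Blot the genotypes side by side, subtract normalized vehicle means from colchicine means, and test the genotype-by-colchicine interaction per diet. Without a fed wild-type rise, record basal flux as unresolved, because the positive control failed.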